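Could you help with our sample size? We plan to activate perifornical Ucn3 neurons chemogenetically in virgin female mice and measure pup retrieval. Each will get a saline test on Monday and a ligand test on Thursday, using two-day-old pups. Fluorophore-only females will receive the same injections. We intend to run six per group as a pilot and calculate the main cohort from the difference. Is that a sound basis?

Off-target ligand effects are the usual concern, but your fluorophore group receives ligand too, so those are covered. I'm more interested in Monday, when your reference measurement gives the animal her first chance to perform the behaviour. A response that has been practised may withstand an intervention that would have disrupted it in a beginner. If saline day establishes parenting, Thursday's difference will be too small, and you will calculate an enormous cohort or drop a real effect.

With optogenetic activation of these neurons, a single unstimulated first encounter can leave virgins parental under later stimulation, probably through learning. The evidence is limited, and for chemogenetics this is only a suspicion.

Pilot both orders before calculating anything. Keep all females away from pups until testing, and compare saline-first animals with a ligand, saline, ligand series, each with matched controls. Use five-minute tests, spaced to let the ligand clear, and stop at once if a pup is bitten. If order matters, suppression should be clearer in the ligand-first series. With light, the deficit appears mainly at the second stimulation, so complete all three sessions and base your numbers on the group-by-session interaction.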